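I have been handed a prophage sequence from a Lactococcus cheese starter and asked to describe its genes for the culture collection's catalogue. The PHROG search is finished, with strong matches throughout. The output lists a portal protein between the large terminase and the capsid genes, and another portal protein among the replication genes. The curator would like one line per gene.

I should check both portals against pdb70 and their neighbors before copying either name. A phage normally needs one portal gene, and a strong family match cannot show that the family was named correctly. The same trap affects phrog_800, labelled a small terminase in September 2021 but probably a deoxynucleoside kinase. I favor the portal beside the terminase. If the other matches a replication protein over most of its length, I will give it that putative function and record the old label, release and evidence. If the evidence conflicts, I will write "uncertain".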